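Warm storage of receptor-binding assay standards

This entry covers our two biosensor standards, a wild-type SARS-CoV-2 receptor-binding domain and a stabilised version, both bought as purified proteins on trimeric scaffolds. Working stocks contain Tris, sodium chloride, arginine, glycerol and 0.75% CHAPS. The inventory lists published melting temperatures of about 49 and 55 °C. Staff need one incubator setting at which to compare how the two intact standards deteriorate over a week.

1. Accept a melting temperature (Tm) only for the same construct and detergent concentration. The inventory values apply to detergent-free protein. In working buffer, expect approximately 37 °C for wild type and 43 °C for the stabilised version. Detergent probably favours unfolding by coating exposed hydrophobic surfaces, and allowing just a few degrees would miss most of the change.

2. Measure both standards with and without CHAPS. Differences in pH or salt may explain part of the apparent 12 °C drop, and findings elsewhere vary even in direction. Collect tryptophan spectra from 20 to 95 °C and plot barycentric mean wavelength. Record the first transition's onset and its steepest point, which is Tm. Do this again for any new protein or detergent.

3. Start 10–12 °C below the lower Tm in working buffer, and stay beneath both onsets. The margin follows from the two-state unfolded fraction, 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]), using kelvin and R = 8.314 J/mol/K. An illustrative enthalpy of 300,000 J/mol leaves 13% unfolded with a 5 °C margin, but 2% with a 10 °C margin.

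4. Default to about 25 °C when the fluorimeter is unavailable. At the customary 37 °C, half the wild type would begin unfolded, and even the stabilised standard would have little room. The comparison would no longer describe the ageing of folded proteins.

5. Test receptor binding at the start and after 1, 3 and 7 days, against each standard's own −70 °C reference. Rapid loss is a reason to try a cooler setting. Interpret good binding alongside the melting curve, since protein can refold before the assay.

6. Never pass a standard on aggregation data alone. Binding can decline weeks before aggregates become visible, and a higher Tm need not bring a higher aggregation temperature.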